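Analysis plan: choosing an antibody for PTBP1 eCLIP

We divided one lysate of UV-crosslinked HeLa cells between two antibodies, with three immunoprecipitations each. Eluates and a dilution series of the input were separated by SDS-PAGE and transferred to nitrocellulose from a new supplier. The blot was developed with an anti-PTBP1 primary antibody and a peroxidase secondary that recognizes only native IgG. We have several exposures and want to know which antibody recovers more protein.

We will use ordinary densitometry. When labelled RNA is imaged, nitrocellulose can add background by retaining non-crosslinked RNA, to an extent that varies by product. Here the detection reagents report PTBP1 protein, so retained RNA gives no signal and needs no control lane.

We will choose an unsaturated exposure, subtract local background and convert each band to input equivalents using the dilution series. After adjusting for the fraction of eluate loaded, we will report mean recovery and its spread, and select the antibody that consistently recovers more.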